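Dear colleague,

Moss creeps into outdoor pots of grass, and it can probably support enough of one parasitic fungus to dominate the soil's "plant pathogen" DNA count. A treatment that shifts that fungus then seems to change disease pressure on the grass. Only splitting the count by taxon reveals the problem. Any broad tally can be moved by a member you never meant to study.

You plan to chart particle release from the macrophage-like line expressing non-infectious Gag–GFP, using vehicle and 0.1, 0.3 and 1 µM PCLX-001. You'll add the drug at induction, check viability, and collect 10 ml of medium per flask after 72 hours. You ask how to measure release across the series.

The handy choice, a p24 ELISA, is just such a tally. Particles are your grass pathogens, and free antigen is the moss fungus. As myristoylation is inhibited, total p24 can climb to about three times vehicle at your top dose, where pelleted Gag is undetectable. Unassembled Gag probably leaves in soluble form, and your curve would suggest enhanced budding.

The ecologist can split her data afterwards, but you must split the sample. Clear it at 3,000 g for 10 minutes and save a little for total p24. Spin the rest through 20% sucrose at roughly 120,000 g for an hour at 4°C. Blot equal proportions, and draw your release curve from pelleted Gag divided by vehicle.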